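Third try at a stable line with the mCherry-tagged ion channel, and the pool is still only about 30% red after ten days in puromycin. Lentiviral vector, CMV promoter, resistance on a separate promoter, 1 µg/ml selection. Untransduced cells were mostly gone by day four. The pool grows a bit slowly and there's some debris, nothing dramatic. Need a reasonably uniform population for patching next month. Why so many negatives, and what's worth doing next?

Most likely the negatives are resistant cells that have silenced CMV. Puromycin selects only for the other promoter, and if the channel is mildly toxic, as the slow growth and debris suggest, non-expressers will take over. A fourth identical attempt will probably go the same way.

- Sort the red cells now, taking moderate expressers, since the brightest are often unhealthy. Freeze some immediately and patch at early passage.
- Check for dim expression by flow against parental cells, because membrane fusions are easy to miss by eye.
- Treat a spare well with 2 to 5 mM sodium butyrate overnight. More red cells supports silencing. No change raises the possibility of a deleted insert, which genomic PCR can check.
- Grow the cells with a reversible channel blocker, if one exists, and wash it out before recording.

More puromycin is unlikely to help much, as your control died and resistance isn't tied to channel expression.

For a lasting line, I'd use a doxycycline-inducible vector and induce 24 to 48 hours before patching. If the channel proves well tolerated, EF1α driving channel and resistance through an IRES is simpler.

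Next month's recordings needn't wait for either. With fluorescence on the rig, 30% is plenty for picking red cells, and transient transfection is a good fallback.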